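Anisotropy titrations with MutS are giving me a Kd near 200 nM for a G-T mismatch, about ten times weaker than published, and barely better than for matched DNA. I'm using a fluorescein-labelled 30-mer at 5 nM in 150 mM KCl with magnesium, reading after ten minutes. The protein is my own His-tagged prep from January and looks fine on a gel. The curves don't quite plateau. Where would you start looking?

I'd start with the duplex, then the protein's activity. Poor discrimination without a plateau suggests you are mostly measuring nonspecific binding, and inactive protein alone would weaken both curves equally.

- The probe may be poorly annealed. Confirm that the strands really give a G-T near the centre, then look for free labelled strand on a native gel. Reanneal by slow cooling with a 1.2-fold excess of unlabelled strand.
- The MutS may have deteriorated, which SDS-PAGE won't show. Spin it hard and check for aggregates by gel filtration. A 260/280 above about 0.7 suggests nucleic acid or nucleotide carryover. If it looks poor, make a fresh prep with heparin and sizing steps, and freeze single-use aliquots.
- Binding to ends or dye may mask the specific signal. Try 50 to 100 nM unlabelled matched competitor, and move the label if total intensity changes during titration.

The quickest discriminator is to compete a preformed complex with unlabelled G-T and matched duplexes. If G-T wins clearly, recognition is intact and your probe or readout is at fault. If they are similar, suspect the protein, and check it by gel shift.

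Leave out ATP, which makes MutS slide off short duplexes, and match the paper's salt and monomer or dimer convention. Without a plateau, treat 200 nM as a rough estimate.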